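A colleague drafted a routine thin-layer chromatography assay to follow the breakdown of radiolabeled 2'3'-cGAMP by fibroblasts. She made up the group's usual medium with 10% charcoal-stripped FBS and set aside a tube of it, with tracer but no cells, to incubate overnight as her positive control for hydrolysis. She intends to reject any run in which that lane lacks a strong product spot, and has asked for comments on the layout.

That acceptance rule would probably reject good runs. It assumes that stripped serum keeps the ENPP1 activity of ordinary FBS because charcoal mainly adsorbs small molecules. In fact, stripped FBS can be inactive toward cGAMP, so most of the label in her tube should remain in the parent spot.

She should make that tube her stability control and use cells expressing active ENPP1 as the positive control. All cultures should be washed free of ordinary serum before receiving tracer. She should spot samples at the outset and after about 20 hours, then calculate the intact fraction as parent-spot signal divided by total lane signal. Recovery is the final fraction divided by the initial fraction. Breakdown due to the fibroblasts is one minus their recovery divided by the tube's recovery, and prevention by an ENPP1 inhibitor would support assigning it to that enzyme.

The tube remains essential, since the observation behind this advice concerns one commercial serum. A strong product spot there would be a reason to question her lot.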